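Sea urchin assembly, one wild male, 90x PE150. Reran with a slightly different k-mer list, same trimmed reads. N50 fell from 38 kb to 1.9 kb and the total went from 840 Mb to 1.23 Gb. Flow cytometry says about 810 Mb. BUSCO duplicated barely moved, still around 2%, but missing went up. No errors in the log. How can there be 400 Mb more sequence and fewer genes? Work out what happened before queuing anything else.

My best bet is that the new k-mer list stopped the two haplotypes collapsing. A wild urchin is highly heterozygous, so one small change can shatter the assembly. Alleles probably come out as redundant short contigs, adding length even as real sequence is lost. BUSCO only calls a gene duplicated when both copies are complete, so at 1.9 kb, duplication can stay flat while genes drop out.

First I'll recompute both sets of statistics at 200 bp and 1 kb cutoffs. I expect much of the extra 400 Mb to vanish at 1 kb, though filtering won't bring the genes back. I'll also check that I'm comparing final scaffolds from both runs, then diff the logs for version, options and completed k steps.

Next I'll map the reads to both, remove duplicates and compare depth and SNPs per base with GenomeScope's estimates from the reads. Split haplotypes lower both, because reads map to their own allele. I'll also align the new contigs to the old assembly with minimap2 to see what was lost. Two or more contigs at half depth or less covering one old locus would support splitting. Very low-depth scraps would instead suggest retained errors, perhaps because the top k was too high: at k=127, 90x gives only about 14x k-mer coverage, or 7x per haplotype.

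If it's the wrong file or an unfinished run, I'll use the right output or resume. Otherwise I'll keep the 840 Mb assembly, which fits the flow estimate. Local expansion and collapse can cancel in that total, so I'll check regional depth and heterozygosity before trusting gene family counts. Substantially improving it would take HiFi reads, ideally from the same male.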